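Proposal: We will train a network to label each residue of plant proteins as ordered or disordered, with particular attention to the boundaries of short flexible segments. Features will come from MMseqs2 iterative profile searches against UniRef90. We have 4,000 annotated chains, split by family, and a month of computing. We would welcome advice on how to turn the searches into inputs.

Review: An iterative search offers a series of summaries, each covering a broader group, while your question concerns exact positions in one sequence. Breadth helps only while the newcomers share the property being predicted. Distant relatives may have lost or stiffened a flexible loop, so a late profile could smear the very boundaries you want.

For secondary structure, PSI-BLAST's first two profiles combined can outperform its third, probably because of such differences. That finding is not uniform across labs, and for disorder and MMseqs2 it is just a reason to look.

I would start with early profiles. Build one from the first round's hits and one from the second's, allowing thousands of hits, and concatenate their log-odds without a sigmoid. Compare this with rounds 1, 2 and 3 individually on validation families, using several seeds and scoring boundary residues separately. Fix the number of rounds only after that comparison.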